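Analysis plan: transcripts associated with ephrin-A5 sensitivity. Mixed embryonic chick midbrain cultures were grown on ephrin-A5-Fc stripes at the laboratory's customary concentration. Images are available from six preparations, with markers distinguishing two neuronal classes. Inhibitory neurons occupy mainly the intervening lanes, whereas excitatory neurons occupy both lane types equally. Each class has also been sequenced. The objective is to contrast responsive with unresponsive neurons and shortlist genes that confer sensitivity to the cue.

Response labels will be verified before any expression contrast is fitted. A coating sufficient for repulsion may be too weak to arrest another class, and a responsive reference group would invalidate the shortlist.

1. Stripes will be repeated at the customary concentration and at least five times that concentration, each with an Fc control of equal molarity and clustering antibody content.
2. For each class, preference will be D_on/(D_on + D_off), where D is somata per unit area. Only doses with controls near 0.5 will be interpreted.
3. If excitatory neurons accumulate at the higher dose, the contrast will be redefined as accumulation versus avoidance. The term "arrest" will require time-lapse confirmation.
4. If they stay uniform, a downstream signal will be compared on and off the stripes. A difference will prompt further titration. Otherwise, their label will be "no response detected at these doses."

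The fivefold margin rests on limited evidence from another cue, so the paired doses will determine whether it matters for ephrin-A5.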